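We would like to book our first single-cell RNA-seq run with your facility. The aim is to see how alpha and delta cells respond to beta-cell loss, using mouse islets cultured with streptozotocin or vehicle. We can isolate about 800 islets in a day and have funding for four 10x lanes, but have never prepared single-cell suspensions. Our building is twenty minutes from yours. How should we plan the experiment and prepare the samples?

First find a streptozotocin dose that spares your alpha and delta cells, because the window in intact mouse islets can be narrow. Around 1 mM overnight may be selective, while 1.5 mM can kill nearly everything. Thresholds may differ in your hands, so pilot vehicle and 0.5, 1 and 1.5 mM, freshly dissolved, for 16 hours, followed by a day's recovery. Count living beta and non-beta cells by flow cytometry as fractions of all cells, including dead and floating ones. Aim to lose up to half the beta cells with the non-beta fraction matching vehicle.

I'd bring the islets over intact and dissociate them here, after a practice run, since islets travel much better than single cells. Carry them in full tubes of medium in an insulated box.

Use the four lanes for two independent isolations, each split between streptozotocin and vehicle. For firmer statistics, multiplex three or four biological replicates per condition with hashtag antibodies, tested beforehand. Aim to recover 8,000 to 10,000 cells per lane at 30,000 to 50,000 reads each. Delta cells are only around 5%, so expect a few hundred per lane.

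Rest the islets overnight, then allow 400 per condition. Streptozotocin may also stress surviving cells directly, so validate key findings with another injury model, such as genetic ablation, since cytokines also kill non-beta cells.

To dissociate, wash in calcium-free PBS and incubate in Accutase at 37 °C for about 10 minutes, pipetting gently every few minutes. Quench with serum-containing medium, spin at 300 g, wash twice in cold PBS with 0.04% BSA, and filter at 40 µm. Aim for 700 to 1,200 cells/µL and over 85% viability, loading within 30 minutes.

Dying beta cells release abundant insulin RNA, so plan on ambient RNA correction. If your practice viability is poor, sort live cells, and confirm your date once that and the dose both work.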